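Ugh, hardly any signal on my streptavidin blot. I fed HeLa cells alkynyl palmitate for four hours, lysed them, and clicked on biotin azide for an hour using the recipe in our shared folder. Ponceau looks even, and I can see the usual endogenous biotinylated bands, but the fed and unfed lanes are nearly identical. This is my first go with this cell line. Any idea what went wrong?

My best bet is that the click reaction failed. The Ponceau and endogenous bands show that transfer and detection work, which leaves the click, the feeding, or loss of the label afterward.

Check the lysis buffer first, since EDTA, DTT and concentrated Tris all interfere. Use PBS or HEPES at pH 7.4 with 1% Triton, 0.2% SDS and EDTA-free inhibitors, or rescue your existing lysate by methanol/chloroform precipitation. At 1 to 2 mg/mL protein, add 100 µM biotin azide, 1 mM CuSO4 premixed with 100 µM TBTA, and finally 1 mM fresh TCEP, then leave it for an hour at room temperature. Alternatively, use 2 mM THPTA with 1 mM copper and 5 mM freshly dissolved ascorbate.

Next most likely is poor uptake, because the probe dissolves badly and competes with serum lipids. Feed 50 to 100 µM in medium with 5% charcoal-stripped serum. It helps to warm the probe with a slight excess of KOH, then complex it with warm fatty-acid-free BSA before adding it. Four hours is normally enough for HeLa.

You could also be stripping the label in the sample buffer, since palmitate is mostly attached through thioesters that boiling with DTT or mercaptoethanol can cleave. Skip the thiols and heat at 70 °C for five minutes.

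To tell these apart, click a known alkyne-labeled protein or lysate both in clean buffer and in your lysis buffer. Failure in both points to the reagents, and failure only in yours points to the buffer. If both work, run your fed sample with and without reducing agent, and if it's blank either way, fix the feeding.

If the signal stays weak, try overnight feeding at 25 µM, or use a fluorescent azide and scan the gel to avoid the biotin background. Once you have bands, confirm that they fade with 0.5 to 1 M neutral hydroxylamine for an hour, as S-palmitoylation should.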